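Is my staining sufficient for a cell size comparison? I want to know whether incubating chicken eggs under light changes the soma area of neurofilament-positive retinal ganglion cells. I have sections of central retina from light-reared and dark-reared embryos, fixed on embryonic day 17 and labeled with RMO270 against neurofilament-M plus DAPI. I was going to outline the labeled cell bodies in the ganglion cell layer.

Day 17 central retina is well past the age at which this antibody misleads. In young retina, around days 3–6, precursors of all neuronal classes temporarily express neurofilament-M and can be mistaken for ganglion cells. By day 8, central labeling has narrowed to ganglion, horizontal and bullwhip cells, and in your sections the latter two reside in the inner nuclear layer. Go ahead and outline the labeled somata in the ganglion cell layer. Sample matching locations, work blind to the lighting condition, and compare averages per embryo.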